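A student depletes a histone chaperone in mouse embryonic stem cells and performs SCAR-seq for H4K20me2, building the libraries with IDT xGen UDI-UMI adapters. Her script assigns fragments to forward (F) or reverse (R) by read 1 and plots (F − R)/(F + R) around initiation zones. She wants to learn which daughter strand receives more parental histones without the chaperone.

**What should she calculate?**

She needs (R − F)/(R + F). Contrary to ordinary Y-adapter reasoning, these adapters reportedly yield the complement of the nascent strand.

**Suppose her original plot is negative left of the zones and positive to their right. Which strand is favoured?**

The lagging strand is favoured. That shape indicates leading bias only after correction.

**How can she be certain?**

The reported reversal lacks a direct adapter comparison, so she should process MCM2-2A cells identically. Their H4K20me2 must come out leading. Agreement among replicates cannot expose a flipped sign.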